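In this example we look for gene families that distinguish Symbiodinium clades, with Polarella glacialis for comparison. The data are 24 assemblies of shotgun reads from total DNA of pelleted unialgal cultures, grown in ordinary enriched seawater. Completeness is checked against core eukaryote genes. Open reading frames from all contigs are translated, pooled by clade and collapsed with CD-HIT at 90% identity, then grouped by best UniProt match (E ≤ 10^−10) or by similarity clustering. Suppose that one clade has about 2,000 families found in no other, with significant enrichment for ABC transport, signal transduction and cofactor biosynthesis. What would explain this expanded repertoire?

Before reaching for an adaptation, I want to trace whose DNA became these families. Unialgal means one alga, and such cultures in enriched seawater normally carry bacteria. Spinning may leave some free bacteria behind, but attached cells and clumps pellet with the algae. Total DNA extraction and shotgun sequencing then keep both.

Assembly can favor the bacteria. A Symbiodinium genome is roughly a gigabase and repetitive, whereas a bacterial genome is a few megabases and assembles well. Translation favors them again, because bacterial genes are continuous open reading frames, while the algal genes are broken by many introns and often get left behind as short fragments.

Nothing downstream removes them. Core eukaryote genes show that the alga is present without showing what else is. Pooling lets one culture's bacteria represent a whole clade, CD-HIT merely collapses redundancy, and UniProt matching readily annotates bacterial proteins. The Polarella culture will have its own associates, so it offers no correction.

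Would this be large enough? One marine bacterium carries roughly 3,000 to 5,000 genes, so one or a few species peculiar to that clade's cultures could supply 2,000 families. ABC transporters, two-component signaling and cofactor synthesis are just what I'd expect them to contribute. Dinoflagellates have acquired bacterial genes, but horizontal transfer on this scale in one clade is far less likely.

I therefore read the expansion as most likely coming from co-cultured bacteria, and I wouldn't report it as clade biology. I'd classify the contigs carrying these families by taxonomy, coverage, GC content and gene density, expecting intronless, tightly packed genes concentrated in particular cultures. Then I'd remove bacterial contigs from all 24 assemblies and repeat the comparison, retaining candidates supported by introns, linkage to algal genes or spliced-leader transcripts. I expect most of the excess and its enrichment to disappear.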